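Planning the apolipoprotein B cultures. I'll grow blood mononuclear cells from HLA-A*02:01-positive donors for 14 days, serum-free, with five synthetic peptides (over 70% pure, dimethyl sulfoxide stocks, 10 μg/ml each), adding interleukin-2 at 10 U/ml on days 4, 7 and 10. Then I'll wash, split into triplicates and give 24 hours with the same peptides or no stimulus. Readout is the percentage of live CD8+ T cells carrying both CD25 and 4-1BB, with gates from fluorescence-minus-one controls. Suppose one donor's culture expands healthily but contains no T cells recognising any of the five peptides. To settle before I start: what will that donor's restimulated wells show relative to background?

I start with what the cells carry into the assay. The last interleukin-2 dose is modest, four days old and washed away. Some CD25 may linger, but 4-1BB largely fades within days of receptor stimulation, and any residual double-positive cells will appear in both sets of wells.

Could the peptide preparation activate these cells regardless of specificity? Assuming short peptides, each is at roughly 10 μM, ample to load HLA-A2, but loading does nothing without a matching T-cell receptor. Stocks at 10 mg/ml would contribute about 0.5% dimethyl sulfoxide altogether, which is more likely to be neutral or slightly suppressive than activating. Bystander activation would need substantial cytokine release, yet synthetic peptides usually carry little endotoxin, and few monocytes remain after two weeks.

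I also wonder about the impurities, which could total roughly 20 μg/ml and are present during both expansion and restimulation. A clone recognising one could give a false positive. However, that material is mostly spread across truncated or modified relatives of the intended sequences. A rare naive precursor, perhaps one in a hundred thousand to a million CD8 cells, would need hundreds- to thousands-fold enrichment to clear a background of a few tenths of a percent. Contamination with an unrelated recall epitope could do it more easily, but that would be an occasional lot defect.

I therefore expect this donor's restimulated wells to match the unstimulated background, with a low, probably nonzero CD25+4-1BB+ percentage in both and a net response near zero.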